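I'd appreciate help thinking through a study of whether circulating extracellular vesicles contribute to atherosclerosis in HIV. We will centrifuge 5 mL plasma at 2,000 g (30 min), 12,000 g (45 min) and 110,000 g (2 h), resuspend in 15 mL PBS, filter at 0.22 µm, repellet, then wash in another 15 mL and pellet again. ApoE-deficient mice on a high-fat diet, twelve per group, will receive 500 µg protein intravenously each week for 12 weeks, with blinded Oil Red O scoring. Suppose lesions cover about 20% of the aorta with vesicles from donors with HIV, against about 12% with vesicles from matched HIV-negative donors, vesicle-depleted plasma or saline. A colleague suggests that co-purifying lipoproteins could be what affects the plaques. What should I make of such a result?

Oil Red O reports neutral lipid in the aortic wall, whatever caused it to accumulate, so attribution depends on what differs between the injections. Lipoproteins do contaminate plasma vesicle pellets. However, LDL and VLDL sediment poorly or float under these conditions, and two large washes remove much of the carryover. Even if all 500 µg of protein belonged to LDL, it would deliver roughly 1 mg of cholesterol weekly to a mouse that already carries roughly 10 mg in its plasma and continually replenishes it. The real addition would be smaller.

If the vesicles were inert and ordinary lipoprotein carryover drove the lesions, the HIV-negative pellets should also increase plaque. Instead, they match saline at 12%, which also argues against a general reaction to repeated injections of human protein. Lipoproteins modified in HIV could be more inflammatory, but a small weekly dose would have to increase lesion area by two thirds in animals already rich in modified lipoproteins. Vesicle-depleted plasma retains most lipoproteins, and its inactivity further weakens that explanation if it comes from the donors with HIV.

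HIV particles would also pass the filter and pellet with the vesicles. Yet they cannot establish infection in mice, and even 100,000 RNA copies per mL would contribute well under a nanogram of viral protein from 5 mL, as a rough estimate. Suppressed donors would contribute far less, making virions an unlikely cause.

The result would therefore support the conclusion that the circulating vesicle fraction from donors with HIV promotes atherosclerosis in this model, with vesicles the likeliest active component. Co-purifying lipoproteins are unlikely to explain 20% against 12%. Measuring ApoB and ApoA-I alongside vesicle markers in both sets of pellets would document comparable carryover, but the colleague's concern does not call for a redesign.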